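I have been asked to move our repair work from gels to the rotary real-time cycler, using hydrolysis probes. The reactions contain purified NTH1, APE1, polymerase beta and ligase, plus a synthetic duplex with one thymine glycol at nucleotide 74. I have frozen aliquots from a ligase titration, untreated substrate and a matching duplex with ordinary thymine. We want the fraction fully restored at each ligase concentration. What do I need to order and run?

My default would be primers flanking the damage, trusting it to stop the polymerase. But Taq sometimes gets through thymine glycol, and each complete copy then amplifies normally. Untouched substrate could look several percent repaired. A probe reports those copies just as a dye would, so the new instrument won't help.

The main fix is to cover the lesion with the primer and end one nucleotide past it. Numbering the damaged strand from its 5′ end, I want the penultimate base to be an A opposite 74 and the 3′ base opposite 73. That should delay damaged template by about five or six cycles. Perhaps the terminal pair acts like a mismatch, though that is untested. I also need non-proofreading Taq, since proofreading would leave only about one cycle.

The rest goes in this order:

1. I'll make sure the complementary strand cannot amplify, with a blocked 3′ end and no site for the other primer. Otherwise I need new substrate.
2. Since the placement rests on little sequence variety, I'll screen ends opposite 75, 74, 73 and 72 on both pure templates, keeping the widest gap with efficient control amplification.
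3. I'll run ten touchdown cycles from 64 to 60 °C, then thirty at 60 °C. If necessary, I'll lock the 3′ base. One locked nucleic acid widens the gap but slows amplification, and two nearly stop it.
4. I'll titrate input from 1 attomole to 1 femtomole. Less risks false positives, and more comes up during touchdown.
5. I'll include a lesion-free reference amplicon on the same molecule and process undamaged duplex in parallel.

Then ΔCt = Ct(test) − Ct(reference), and ΔΔCt is the sample's ΔCt minus the undamaged control's. With near-perfect doubling, f = 2^(−ΔΔCt). I'll report (f − b)/(1 − b), where b is f for untreated substrate, once known mixtures confirm that I can resolve the expected levels.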